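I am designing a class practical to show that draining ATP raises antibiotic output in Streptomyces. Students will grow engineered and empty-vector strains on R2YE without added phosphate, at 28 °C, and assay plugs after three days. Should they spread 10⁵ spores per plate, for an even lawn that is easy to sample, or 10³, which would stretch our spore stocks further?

Consider whether either option gives the comparison group a dose of what you are demonstrating. A baseline that has already begun to respond leaves less response to be seen. Legume researchers face this when they raise controls on a little nitrate: that already lowers transcripts for the root nodules' oxygen carrier, so further nitrate seems less repressive than it is.

Here the treatment is a shortage of energy, and a hundred times more spores on the same food probably bring that shortage about without any construct. Your students could see two large zones and go home believing that ATP drain has no effect.

Choose 10³. Crowding alone can trigger antibiotic production, making zones alike at 10⁵ even when chemical analysis separates the strains. Pour 20 mL per 9 cm dish, spread 100 µL of a suspension at 10⁴ viable spores per mL, and have students cut plugs from similarly covered areas. The evidence is limited and labs disagree, so rehearse with 10³, 10⁴ and 10⁵ before term. Give the class a density at which both strains grow reliably and the control's zone stays small.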